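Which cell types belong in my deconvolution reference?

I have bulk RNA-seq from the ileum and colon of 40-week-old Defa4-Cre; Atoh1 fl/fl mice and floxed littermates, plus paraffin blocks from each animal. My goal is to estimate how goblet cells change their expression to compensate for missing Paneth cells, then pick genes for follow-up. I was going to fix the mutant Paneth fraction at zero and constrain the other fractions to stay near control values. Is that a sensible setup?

Leave those fractions unconstrained, because your mutant ileum may have hardly any goblet cells to analyze. Although Defa4-Cre nominally targets Paneth cells, older mice from this cross can lose small intestinal secretory cells broadly. Your constraint would make missing cells look like downregulated genes.

1. Write down every lineage that needs Atoh1, including Paneth, goblet, and enteroendocrine cells. Allow each to reach zero in the ileum.

2. Set expectations by region. At 40 weeks, expect mostly enterocytes in the ileal epithelium. The colon should keep its colonocytes, goblet, enteroendocrine, and tuft cells, and normally has no Paneth cells.

3. Give tuft cells their own free parameter, since they can develop without Atoh1 in the ileum.

4. Most importantly, section your blocks before fitting anything. Stain for lysozyme, MUC2, chromogranin A, and DCLK1, with the same mouse's colon as a positive control for the last three. Count cells per crypt-villus unit against littermates. Add young mutants and their own controls to bracket when the loss broadens.

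5. Match the question to the counts. If ileal goblet cells are nearly absent, their expression cannot be estimated reliably. These libraries would instead describe a gut with small intestinal secretory loss and preserved colonic lineages. Look for compensation in 6–10-week-old mice whose goblet and enteroendocrine cells you have confirmed.

6. Check any resulting candidates in an independent Paneth model, such as Cre-activated diphtheria toxin A ablation. Killing recombined cells should leave no mutant clones, whereas Atoh1 deletion might let mutant stem cells gradually populate crypts. That explanation for the broader loss is untested.

The age pattern rests on limited qualitative evidence from mice that also overexpressed TNF. Its onset and completeness may differ in your colony, especially without inflammation, so your own sections should settle what goes into the model.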